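An experiment has only so much room to show an effect, and a baseline condition with its own activity can use that room up.

Cells harbouring Chlamydia acquire extra methyl groups on their histones. Simply refeeding them, as you might when adding a drug or its solvent, blunts the increase, possibly because enzymes that remove the groups regain their cofactors. Less remains for the drug to prevent.

Recordings of the proton channel Hv1 can lose the response entirely. A chelator, included to mop up zinc, makes the channel easier to open in cultured cells. Add the activator albumin and nothing more happens, probably because they promote the same state. Twice, then, a routine measure has got there ahead of the treatment.

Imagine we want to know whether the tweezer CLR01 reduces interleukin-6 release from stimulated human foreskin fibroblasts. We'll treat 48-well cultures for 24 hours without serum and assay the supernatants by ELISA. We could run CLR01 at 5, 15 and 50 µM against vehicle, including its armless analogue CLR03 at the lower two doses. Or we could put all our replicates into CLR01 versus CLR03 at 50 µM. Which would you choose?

The second stakes everything on a heavily dosed baseline, which will hide inhibition if it lowers secretion itself. CLR03 stands where the fresh medium and the chelator stood, although its route would be cell damage. Fewer working cells could mean less cytokine, and you might reject an effective compound.

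The evidence is limited, but in these conditions CLR03 cuts MTT viability above 16.7 µM, while CLR01 is tolerated up to 50. Dividing by cell number won't rescue you, because stressed survivors may secrete differently. So choose the first plan. Establish each compound's tolerated range with MTT and nuclear counts, using 90% of vehicle as your cutoff. Judge specificity at equal doses inside both ranges, and judge 50 µM CLR01 against vehicle.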